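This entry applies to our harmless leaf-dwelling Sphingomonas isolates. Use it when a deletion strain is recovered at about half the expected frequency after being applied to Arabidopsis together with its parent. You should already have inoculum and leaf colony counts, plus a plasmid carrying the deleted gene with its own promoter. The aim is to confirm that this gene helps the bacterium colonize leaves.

1. Chart the parent's growth on leaves. Delayed plasmid rescue is only thinly documented, in Pseudomonas, so establish your own timing.
2. Schedule harvests during growth, at plateau onset and well into the plateau, preselecting the last as primary. Rescue may emerge long after the defect.
3. At each harvest, compare parent competitions with the mutant and the complemented strain, using log(output ratio/input ratio). Improvement counts only while the mutant remains impaired.
4. Withhold any verdict of failure until the final harvest, because early negatives can mislead.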